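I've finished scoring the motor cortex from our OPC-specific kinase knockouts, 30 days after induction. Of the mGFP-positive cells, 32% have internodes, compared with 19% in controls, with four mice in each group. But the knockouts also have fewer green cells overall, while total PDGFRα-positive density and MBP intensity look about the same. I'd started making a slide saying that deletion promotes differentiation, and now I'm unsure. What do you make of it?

I'd hold off on that claim, because the percentage could have risen through a shrinking denominator. If controls have 100 green cells in a given area, 19 have internodes. Knockouts with 60 green cells would reach 32% with those same 19.

First, use your existing counts to calculate green cells with and without internodes per square millimeter, plotting each mouse as one point. The break-even is about 40% fewer green cells. If your deficit is much smaller, you do have more labeled myelinating cells, which fits increased differentiation or better survival of new oligodendrocytes. If it is around that size or larger, I'd favor reduced proliferation or loss of knockout cells before they myelinate, although premature differentiation could also drain the pool. Lower initial recombination would complicate this comparison, but wouldn't by itself change the percentage.

The normal PDGFRα and MBP don't settle it. Unrecombined OPCs divide to fill gaps, and existing myelin swamps a month's additions.

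On spare sections, stain for GFP with PDGFRα and with ASPA or CC1. A smaller green share of OPCs would fit replacement by unrecombined cells or weaker induction. This works with mT/mG and also with Tau-mGFP, which labels a subset of OPCs as well as their progeny. Add Ki67 for proliferation and cleaved caspase-3 for death, though dying cells clear too quickly for a negative to mean much.

The most useful new experiment is a cohort taken about a week after tamoxifen, to compare starting labeling and confirm deletion, alongside a 30-day group given EdU. Equal starting numbers followed by more green oligodendrocytes would make your case much stronger.

For now, title the slide "A larger fraction of labeled cells bear internodes in knockouts" and show the densities beside it.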